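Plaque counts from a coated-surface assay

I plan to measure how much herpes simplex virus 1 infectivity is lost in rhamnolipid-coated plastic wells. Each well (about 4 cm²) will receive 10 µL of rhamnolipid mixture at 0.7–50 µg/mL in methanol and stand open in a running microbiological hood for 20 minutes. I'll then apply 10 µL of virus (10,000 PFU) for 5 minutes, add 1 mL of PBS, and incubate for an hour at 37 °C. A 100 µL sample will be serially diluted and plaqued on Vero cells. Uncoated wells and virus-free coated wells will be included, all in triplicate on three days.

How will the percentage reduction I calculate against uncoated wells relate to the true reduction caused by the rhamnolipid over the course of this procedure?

Let's follow the amounts. We deposit 7–500 ng of rhamnolipid in 10 µL of methanol. That much solvent should evaporate within a few minutes under airflow, so after 20 minutes we shouldn't have enough left to inactivate virus.

Could rhamnolipid keep acting in the plaque assay? If it all redissolves in the virus droplet, we have at most 0.7–50 µg/mL. Adding PBS cuts that a hundredfold, to 0.5 µg/mL or less, and serial dilution lowers it further. Effects on Vero cells are then unlikely, and our virus-free wells check for toxicity. Any inactivation during the hour in PBS belongs to the procedure we're measuring, while thermal decay occurs in both arms and divides out.

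Do we run out of plaques? Our 100 µL sample holds at most about 1,000 PFU, giving roughly 100 plaques if we plate the equivalent of a tenth. A 90% reduction leaves ten, and 99% leaves one, so strong effects need the least diluted samples.

We should therefore expect the calculated percentage to match the true rhamnolipid-caused reduction, within counting error. It covers the five-minute contact plus the following hour, and wells yielding no plaques should be reported as exceeding the detection limit.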